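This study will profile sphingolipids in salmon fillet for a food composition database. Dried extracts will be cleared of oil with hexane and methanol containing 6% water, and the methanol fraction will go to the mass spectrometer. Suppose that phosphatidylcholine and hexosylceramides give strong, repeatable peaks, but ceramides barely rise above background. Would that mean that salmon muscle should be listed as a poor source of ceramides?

Interpretation. Weak peaks alone will not justify that entry. In a single 2:1 hexane/methanol partition of mouse pancreas extract, 5% water costs more than half the ceramide signal obtained with anhydrous methanol, and 2% costs about a quarter. Major phospholipids and hexosylceramides stay mostly in methanol, so they cannot vouch for ceramides. For salmon, this is a risk that we will check directly.

Procedure. We will add deuterated ceramide before extraction and partition aliquots of one extract at 0%, 2% and 6% water. Ceramide, standard and triglyceride will be measured in both layers.

Readout. If ceramide falls in methanol and rises in hexane as water increases, the partition is removing it. A fall without that rise will send us looking for handling loss or ion suppression. A steady signal will mean that water costs no extra ceramide. We will accept correction by the standard only if the ceramide-to-standard ratio is constant.

Decision. We will run the fillets at the lowest water content that clears enough oil, first trying larger volumes or repeated partitions if needed, and base the entry on those measurements.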